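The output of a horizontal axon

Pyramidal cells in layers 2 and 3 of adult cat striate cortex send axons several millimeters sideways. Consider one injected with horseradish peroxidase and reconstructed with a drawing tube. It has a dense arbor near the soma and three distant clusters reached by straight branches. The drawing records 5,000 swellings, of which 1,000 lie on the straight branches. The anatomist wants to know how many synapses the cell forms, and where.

Most people would begin by scoring one synapse for every swelling and reporting 5,000. This serves well within clusters. On the linking branches, however, expect only about half the swellings to be synapses. The rest contain mitochondria but no vesicles, so the two compartments need separate conversions.

1. Partition the drawing into branched, bouton-rich clusters and straight, sparsely beaded links, and count each. Note the swelling sizes and your threshold for inclusion. Many swellings on links are tiny, and the conversion probably shifts with how many of them you accept.

2. Apply S = N × p to each compartment, where N is the count and p is the synaptic fraction. This is the step that matters most. Unless you have your own calibration, take p as 1 in clusters and 0.55 on links. Here the estimates are 4,000 and 550, totaling 4,550. Correct unmyelinated links too, since the shortfall is not known to be restricted to myelinated ones.

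3. Repeat with link fractions of 0.4 and 0.7, obtaining 400 to 700 synapses on links. The supporting evidence is sparse, and the real uncertainty may be greater. The total moves modestly, whereas the estimate between clusters is very sensitive.

4. Verify the fractions by electron microscopy where possible. Choose swellings under the light microscope from both compartments of several cells, spanning every size counted. Section completely through each, seeking vesicles and a postsynaptic density. Divide the synaptic swellings by all those examined, and compare cells before pooling.

5. Adjust the number without lowering the assumed strength. Postsynaptic densities appear similar in area in both compartments, although this does not establish their physiological strength. Spiny neurons make up about four-fifths of targets on links, as they do overall.

Recalibrate for another species, age, cell type or label, particularly if boutons often make several synapses. Never discount a count that already includes only verified synaptic boutons.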